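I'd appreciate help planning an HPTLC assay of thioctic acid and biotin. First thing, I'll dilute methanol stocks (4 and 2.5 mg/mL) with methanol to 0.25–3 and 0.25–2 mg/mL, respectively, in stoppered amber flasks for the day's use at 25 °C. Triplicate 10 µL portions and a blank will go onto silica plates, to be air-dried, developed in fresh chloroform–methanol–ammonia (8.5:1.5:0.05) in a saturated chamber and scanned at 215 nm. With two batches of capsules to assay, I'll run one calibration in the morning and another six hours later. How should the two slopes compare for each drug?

The two calibrations differ in the age of the solutions and in the plate run. For ageing to alter a slope noticeably, several percent of a drug would have to disappear in six hours. Both drugs are carboxylic acids and could form methyl esters, but this is very slow at 25 °C without an acid catalyst. Thioctic acid's disulfide ring can open and polymerise under light or heat, but amber flasks at room temperature largely prevent that, and biotin is stable under these conditions. Stoppers likewise make concentration by evaporation negligible. The biotin stock should be fully dissolved before dilution, since its solubility in methanol is limited.

Plate and development differences do not cancel exactly between runs. Loss of ammonia or chloroform could alter migration and band shape, but fresh mobile phase and a saturated chamber each time should keep the effect on area to roughly a few percent, with no consistent direction.

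For each drug, the morning and afternoon slopes should therefore agree within ordinary plate-to-plate variation, giving a ratio close to 1 when fitted over the same range: 2.5–30 µg per band for thioctic acid and 2.5–20 µg for biotin. The same working solutions can serve both capsule batches.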